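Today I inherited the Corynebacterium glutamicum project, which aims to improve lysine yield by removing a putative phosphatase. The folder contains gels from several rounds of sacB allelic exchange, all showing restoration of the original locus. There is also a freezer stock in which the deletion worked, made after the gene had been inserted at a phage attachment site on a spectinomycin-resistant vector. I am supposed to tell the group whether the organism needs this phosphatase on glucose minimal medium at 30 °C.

What catches my eye is that nobody has tried removing the inserted copy from that freezer stock. All the negative evidence comes from a procedure in which a mutant must arise, hold its own among wild-type cells and get through sucrose. A spare gene might ease that passage and be unnecessary for normal growth. Such a thing can happen in mycobacteria, though I have no basis for guessing its likelihood here. More sucrose plates would leave the same doubt.

First I will recheck the stock, making sure that the native locus is deleted and the inserted copy is the sole intact one.

Next I need a vector for the same attachment site with a different marker, say chloramphenicol resistance. One aliquot of cells gets it empty, and another gets an equal mass with the phosphatase gene cloned in. That control matters especially here, because I cannot assume this integration system permits replacement.

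I will spread both on glucose minimal agar at 30 °C, with chloramphenicol as the only antibiotic, and allow extra days for small colonies. Then I will test for spectinomycin sensitivity. Doubly resistant clones probably still have the gene and do not count. Any apparent null must show no intact copy by both PCR and Southern blot. My comparison will be confirmed replacements per microgram for each vector.

If the two are close, the phosphatase is dispensable on this medium and I already own the mutant. I would grow it without antibiotic, screen for vector loss, measure growth and complement any defect. If only the control gives replacements, I can argue for essentiality and back it up with regulated depletion. A very occasional null would go for sequencing in case it carries a suppressor. If neither works, I have no answer and will need depletion instead.

For now, the group gets the counts and this statement: "We have recovered the deletion only with a second copy present. A growth requirement is possible, but we must remove or depress expression of that copy to establish it."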